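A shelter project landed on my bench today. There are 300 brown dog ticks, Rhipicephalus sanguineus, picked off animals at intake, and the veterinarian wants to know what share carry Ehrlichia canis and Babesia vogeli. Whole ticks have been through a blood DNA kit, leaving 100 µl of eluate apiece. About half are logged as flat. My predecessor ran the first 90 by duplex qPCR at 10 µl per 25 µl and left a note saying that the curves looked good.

Good curves tell me only about the reactions that worked. With Ixodes removed from hosts, generous template volumes can wipe out amplification in some purified extracts and leave the others essentially untouched. Flat ticks are affected too, and two targets sharing a well can differ. An infected tick would simply look clean.

I do not know that this carries over to Rhipicephalus, and even for Ixodes the findings are inconsistent between laboratories. Still, all of mine were attached to dogs, so I should check before believing the negatives.

My default will be two wells per tick, each with 2 µl of undiluted extract in 25 µl, whatever the engorgement.

To validate that, I need 50 of the extracts that tested negative, ranging from flat to fully fed. Dogs are the only host I have to cover. Borrowing unfed colony ticks would miss the point, because attachment seems to be what matters.

I will make a master mix supplying 10,000 copies of each target per reaction, then run all 50 at 2, 5 and 10 µl alongside spike-only wells. I will look at Cq, but the main result is the number of missing Ehrlichia signals and, separately, missing Babesia signals. Averaging the Cq values of successful wells would hide those. A volume passes only if both counts are zero, and if 2 µl fails I go lower. Even a clean pass leaves an upper 95% failure limit of about 3/50, or 6%.

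Next I will redo every inherited negative at the passing volume, and only then calculate prevalence. I cannot just scale up the old figure, since my panel of negatives is enriched for inhibited extracts.

Finally, N copies in an eluate of volume V are detected with probability at most 1 − exp(−Nv/V) when I test a total volume v. My duplicates give 98% at 100 copies per eluate, but only 55% at 20. If such light infections matter to the veterinarian, I will add wells, or screen at 10 µl and repeat all negatives at the validated volume.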